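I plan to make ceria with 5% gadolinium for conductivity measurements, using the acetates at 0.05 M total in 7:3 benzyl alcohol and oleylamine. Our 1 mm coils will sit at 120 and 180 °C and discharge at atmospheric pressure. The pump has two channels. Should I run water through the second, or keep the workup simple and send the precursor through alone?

Either way, you are precipitating a solid in very little space. With nothing to break up and drive the stream, it can collect until the passage shuts. Undoped ceria does that in this medium, and I suspect that yours would too, costing you both coil and sample.

Use the water, and let it boil without back pressure. For plain ceria this prevents clogging, probably because the steam carries the reaction droplets forward. Begin with 2 mL/min of precursor and 1.5 mL/min of water, meeting cold, and 3 m each for the two hot zones and cooling. Secure the outlet in a vented vessel behind a hood shield.

The doped version is untested, so check the mass and gadolinium content of timed fractions. If the method transfers, mass should hold steady and composition should match your feed.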